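Suppressing an activity often leaves enough of it to mislead. I met this twice in today's reading. The inhibitor LDN-193189 wipes out the SMAD1/5 signal that cells make in response to BMP, but part of their response to another growth factor, TGF-β, survives. Possibly the inhibited receptor still helps a neighbour do the work.

Then there is mosaic labelling in fly larvae, where Gal80 should keep everything outside the marked clones dark. With the eye driver GMR-Gal4, the larval optic nerve lights up regardless and can pass for a stray axon. The reason is unknown.

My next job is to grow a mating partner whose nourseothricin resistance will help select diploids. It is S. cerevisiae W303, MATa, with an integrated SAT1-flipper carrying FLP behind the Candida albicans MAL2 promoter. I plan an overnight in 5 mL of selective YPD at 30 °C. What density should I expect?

I'm relying on glucose as those experiments rely on the inhibitor and Gal80. My equivalent of the surviving signal is FLP, since this promoter leaks in S. cerevisiae. It probably keeps generating sensitive cells, so I expect a thin culture, which I might have blamed on a bad stock. I can't put a number on it, as the evidence is qualitative.

The useful particular is that selective agar supports these strains where broth does poorly. I'll streak on YPD with 75 µg/mL nourseothricin beside the unmarked parent, patch a colony onto the same medium for one to two days, and take cells for mating straight from that plate.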